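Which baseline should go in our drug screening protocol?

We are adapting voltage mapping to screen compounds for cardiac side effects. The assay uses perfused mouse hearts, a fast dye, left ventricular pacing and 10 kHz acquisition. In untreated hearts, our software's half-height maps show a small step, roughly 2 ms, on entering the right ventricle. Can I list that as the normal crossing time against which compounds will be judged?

Best answer: Not yet, because the whole step could be artifact. Look at the raw right ventricular upstrokes for a quick rise followed by a slow climb. That climb, probably septal light passing through the thin wall, postpones half height by around 2 ms. Retime all sites at the peak Savitzky–Golay derivative, checking that it lands on the quick rise. Expect about half the error to survive. These sizes are only loosely established, so check against unipolar electrograms on your rig before adopting a baseline, and list both timings meanwhile.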